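Reading quickly, I'd conclude that speakers don't need hearing to correct their vowels if corrections persist when software cancels the deviations in their headphones. But the software can leave much of each deviation intact, probably through tracking and filtering errors.

I'd likewise dismiss the yeast proteasome's Rpt2 docking tail, because this protein-degrading complex withstands a challenge with the tail's last residue gone. Deleting all three docking residues weakens it, so the other two possibly keep contact. Both mistakes accept an attempted removal as complete.

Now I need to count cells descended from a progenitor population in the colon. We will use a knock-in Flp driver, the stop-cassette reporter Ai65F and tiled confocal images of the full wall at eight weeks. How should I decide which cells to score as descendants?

Scoring everything red would again equate suppressed with absent, and whatever escapes suppression would inflate the count. The cassette is my software setting or shortened tail, although only the reasoning carries over. I could invent a whole branch of the lineage.

Specifically, Ai65F can label gut, bladder and tracheal vessels without Flp. The cause is unknown and the evidence qualitative, but I'll regard red vessels as probable background. I'll image reporter-only colons with equal copy number, staining and exposure, identifying vessels with lectin. Because such crosses can miss most expressing cells in some tissues, I won't rule out dark cells as descendants. I'll score only cell types whose labeling depends on Flp.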